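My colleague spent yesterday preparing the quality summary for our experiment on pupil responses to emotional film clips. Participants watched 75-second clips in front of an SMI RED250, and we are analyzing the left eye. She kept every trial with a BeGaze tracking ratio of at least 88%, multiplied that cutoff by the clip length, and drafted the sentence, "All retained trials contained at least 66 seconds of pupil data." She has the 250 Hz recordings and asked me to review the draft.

The sentence promises a minimum that the cutoff cannot guarantee. SMI does not count samples labeled as blinks as lost, and apparently sets no limit on blink length. A clip could lose 25 seconds of left-eye signal under that label and still score in the high nineties. Raising the cutoff would not fix this.

She should return to the unsmoothed, uninterpolated left-eye samples and count those with a positive diameter and no blink label. Dividing by 250 gives measured seconds, and dividing those by 75 gives coverage. She should review low-coverage trials, start by excluding any with a blink above 5,000 ms, and screen baselines more strictly. After cutting 100 ms from either side of each blink and finishing the cleaning, she can recount usable seconds.

The replacement sentence should give the median and minimum of both durations, plus the exclusions under each rule. The typical size of the overstatement is not established, so she should plot coverage against the ratio and inspect both eyes wherever they disagree. Long or one-eyed gaps suggest lost tracking.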